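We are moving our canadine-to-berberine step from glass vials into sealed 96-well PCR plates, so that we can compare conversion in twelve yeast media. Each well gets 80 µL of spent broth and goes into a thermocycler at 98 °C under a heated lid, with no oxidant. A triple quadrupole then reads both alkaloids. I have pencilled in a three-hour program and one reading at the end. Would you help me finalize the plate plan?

The customary design uses one short incubation and one final reading, but that catches this reaction unfinished and includes berberine the cultures had already made. Low canadine offers no reassurance, since it is consumed well ahead of berberine's arrival. Much of what seems missing early can still convert, and a 36-hour hold may produce some fourfold more than a four-hour one.

Prepare six identical plates with replicate wells for every medium, keeping fill volume and air space constant. Read one unheated, and give the others 4, 12, 24, 36 and 48 hours. Separate plates spare you from reopening seals. Weigh them before and after, since evaporation could mimic a gain.

Plot berberine against time for each medium. Accept an endpoint only where successive late plates agree within well-to-well error, and extend the program for any medium still rising. Then compare media by berberine gained over the unheated plate, divided by starting canadine, on a molar basis.

Net yields span roughly a third to 80% in other formats. Neither that range nor the timing is established for PCR wells, so rely on your own curves.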